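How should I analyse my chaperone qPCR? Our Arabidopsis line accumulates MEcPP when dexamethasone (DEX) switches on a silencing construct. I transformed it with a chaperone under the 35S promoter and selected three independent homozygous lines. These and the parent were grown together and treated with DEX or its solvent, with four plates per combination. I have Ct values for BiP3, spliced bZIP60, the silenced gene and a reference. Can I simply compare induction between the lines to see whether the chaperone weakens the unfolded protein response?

**Best answer:** Yes, the usual comparison suits your experiment.

The case that needs more care is a transgene switched on by β-estradiol. Estradiol itself can dampen MEcPP-triggered BiP3 and spliced bZIP60 in plants with no estradiol-responsive XVE construct, even while silencing and MEcPP accumulation stay unchanged. The drop then looks like protection by the transgene. Evidence for this is limited, so anyone using that system should check it by giving the parent DEX with and without estradiol in the first experiment, ahead of unstressed baselines.

Your chaperone is driven by 35S, and your plants received only DEX or solvent. There is no estradiol exposure to account for, so keep your baselines and proceed as follows.

1. Confirm that the chaperone accumulates in each new line and that your reference gene is stable across treatments.
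2. Check that DEX silences the target comparably in all lines, and measure MEcPP if you can. A line with weaker silencing may simply experience less stress.
3. Average the technical wells, then calculate y = Ct(reference) − Ct(marker) for each plate. Plates are your biological replicates.
4. For each line, subtract mean y with solvent from mean y with DEX. This is its log2 induction, assuming amplification efficiencies near 100%.
5. Subtract the parent's induction from that of each overexpressor. A negative difference means weaker induction, and 2 raised to that difference gives the ratio of fold inductions.
6. Fit a two-way ANOVA for each marker and test the genotype × DEX interaction. Report each contrast with the parent and its confidence interval, adjusting for the three comparisons.

Plot the solvent values too, because a raised baseline can shrink fold induction without lowering the stressed level. Agreement among your independent lines would support an effect of the chaperone over an effect of one insertion site.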